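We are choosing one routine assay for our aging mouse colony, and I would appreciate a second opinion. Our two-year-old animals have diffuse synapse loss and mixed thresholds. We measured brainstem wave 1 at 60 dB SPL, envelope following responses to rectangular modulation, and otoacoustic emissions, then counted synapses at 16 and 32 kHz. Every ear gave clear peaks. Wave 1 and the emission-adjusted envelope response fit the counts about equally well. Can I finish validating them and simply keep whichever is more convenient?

Compare the two models on held-out animals, and take the result at face value. Run repeated ten-fold cross-validation with identical folds for both assays, keeping all measurements from a mouse together.

This sort of comparison can be unfair when wave 1 is collected only at 80 dB SPL. With diffuse loss, that level predicts counts less accurately and can hand the envelope response an apparent advantage. You recorded at 60 and obtained measurable peaks throughout, so that handicap is absent and you have no reason to repeat the sessions.

Carry on with your existing regressions, leaving the emission term in the envelope model. Calculate root-mean-square error for each, and make sure both improve on predicting the mean and on using emissions alone. Look for residual trends with threshold or frequency.

If the errors remain similar, as I would expect, keep the assay that is easier to run. Using both would probably buy only a small fraction of a synapse. Reserve your chosen equation for comparable aging mice.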